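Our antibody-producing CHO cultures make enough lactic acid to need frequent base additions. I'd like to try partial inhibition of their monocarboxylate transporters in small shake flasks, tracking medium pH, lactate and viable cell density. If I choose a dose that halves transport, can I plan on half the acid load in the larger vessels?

Keep your present base allowance until the flasks show a lasting fall in acid production. Halving permeability needn't halve output. Glycolytic pancreatic cancer cultures withstand stronger inhibition with output nearly intact, possibly because lactate rises inside and drives the unblocked transporters harder. Elsewhere, labs find persistent decreases in osteosarcoma and breast cancer lines, so CHO cells need their own test.

Compare complete lactate time courses with vehicle, allowing for viable density. Then check permeability on dosing and at harvest, because prolonged treatment can bring up another isoform. Using an intracellular pH dye, load with 30 mM lactate for five minutes and switch rapidly to none, with inhibitor in both solutions. A 25-millisecond switch is adequate. Multiply the initial alkalinisation rate by intrinsic buffering capacity and divide by both internal proton concentration and internal lactate, estimated as 30 mM × 10^(intracellular pH − loading pH).

Before ascribing any saving to export, test L-lactate tolerance at matched pH and look for cytoplasmic acidification, which slows glycolysis.

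If permeability stays down but acid output doesn't, drop this dose as a means of acid control.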